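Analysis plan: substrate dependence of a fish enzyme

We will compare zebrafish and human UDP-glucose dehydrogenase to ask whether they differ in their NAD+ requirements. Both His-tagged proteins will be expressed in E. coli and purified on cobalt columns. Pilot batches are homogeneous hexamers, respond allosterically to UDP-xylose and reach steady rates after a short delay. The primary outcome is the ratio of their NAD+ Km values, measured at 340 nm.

Only preparations shown to be nucleotide-free will enter the comparison. The human enzyme retains UDP-4-keto-xylose from E. coli through dialysis and gel filtration. This inhibitor causes a lag and can inflate the NAD+ Km roughly tenfold or more, so unequal occupancy could masquerade as a species difference. Evidence for other allosteric homologs is preliminary, so we will first test the fish protein's occupancy and its activity after exposure to pH 9.2.

To measure occupancy, we will scan imidazole-free protein at about 7 mg/mL, boil it for one minute, cool, centrifuge and scan the supernatant. At 1 cm, nucleotide molarity is supernatant A262 / 9,820. Human subunit molarity is (original A280 − supernatant A280) / 50,600. The fish protein requires its own coefficient.

The human enzyme, and the fish enzyme if occupied and tolerant, will be washed on-column with glycerol-free 50 mM sodium tetraborate, 100 mM NaCl, pH 9.2, until the 260 nm peak passes. We will extend washing until occupancy approaches zero, recheck for lags, and then fit rates to the Hill equation.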